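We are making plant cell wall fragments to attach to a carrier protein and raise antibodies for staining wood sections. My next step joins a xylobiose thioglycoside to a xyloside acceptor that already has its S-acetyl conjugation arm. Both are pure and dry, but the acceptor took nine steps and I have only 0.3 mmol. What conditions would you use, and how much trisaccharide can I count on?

Most people would dissolve the two sugars together and add NIS/TfOH. Here that could waste nearly all your acceptor, because its arm is a thioester and the promoter probably reacts with that sulfur too. Swapping promoters in the same mixture is unlikely to rescue it. What matters is spending the promoter on the donor first.

Dry the donor alone over 4 Å sieves in dichloromethane and chill it to −78 °C. Add AgOTf (3 equivalents), followed five minutes later by p-toluenesulfenyl chloride (1.0 equivalent, no more). Wait until TLC shows no donor, then trickle in the acceptor (0.9 equivalent). Bring the flask to −20 °C over an hour and quench with diisopropylethylamine when the acceptor has gone.

Budget on half converting to isolated product, or 0.15 mmol, although about 70% is possible. Precedent is slim and your activated xylose donor may be short-lived, so try a tenth of your stock first. Verify the mass and the S-acetyl proton signal near 2.3 ppm, then replan from that isolated yield.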